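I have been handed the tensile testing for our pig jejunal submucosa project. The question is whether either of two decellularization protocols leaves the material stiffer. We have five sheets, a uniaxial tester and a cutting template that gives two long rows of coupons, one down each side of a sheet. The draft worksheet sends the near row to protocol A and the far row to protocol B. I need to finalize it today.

Those rows could be different materials. Smooth and wrinkled regions run alongside each other in this tissue, and a detergent can stiffen smooth tissue severalfold lengthwise while hardly changing wrinkled tissue. Equal collagen content would not reassure me.

I will mark the regions by eye, then randomize coupons from each region of each pig between protocols. Keeping loading directions separate, I will calculate A minus B within each region and report means and confidence intervals across pigs. The evidence is thin, so I will also compare regions under one protocol.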